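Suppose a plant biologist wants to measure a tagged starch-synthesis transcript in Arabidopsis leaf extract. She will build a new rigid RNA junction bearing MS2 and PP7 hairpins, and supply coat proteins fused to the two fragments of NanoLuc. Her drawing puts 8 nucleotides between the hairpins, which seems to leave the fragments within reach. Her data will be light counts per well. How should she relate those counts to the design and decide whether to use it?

Start with what produces a count. An RNA must fold, bind both coat proteins and let their fragments join. As rough bookkeeping,

L = B + k × N × f × b × a.

Here L is light, B is background, k is light per assembled enzyme and N is the number of RNAs. The fraction correctly folded is f, the fraction of those binding both proteins is b, and the fraction of those assembling an enzyme is a.

Designing by reach assumes that lengthening the spacer merely makes a fall steadily. Yet in one rigid MS2/PP7 scaffold in lysate, signal is strong at 3 nucleotides, absent at 11 and partly restored at 21. Rotation around the helix is the likely explanation and would change a, but misfolding would change f. Light reports only their product, so it cannot separate these causes. Fortunately, the product is what she needs to maximize. A similar dip is not established for her junction in leaf extract, and she should check for it as follows.

First, fix N. Titrate the RNA in reporter-containing extract and choose an amount on the rising part of the curve, because excess RNA reduces signal.

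Second, vary the design at that fixed amount. Compare her 8-nucleotide spacer with 3, 5, 7, 11 and 21. Since the scaffold is new, build both hairpin orders. In the known tag, only MS2 first works, for reasons that remain unclear.

Third, estimate B from no-RNA wells and calculate L/B for each tag. Include a binding-defective RNA to check that light depends on recruitment, and a flexible tag to check that the reporter functions.

Fourth, deal with failures. If only the flexible tag lights up, she should use it or redesign the junction. If everything is dark, she should check the reporter and RNA amounts.

Finally, she should keep her design if its ratio is close to the highest and well clear of the negative controls, and take the brightest design if it is not.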